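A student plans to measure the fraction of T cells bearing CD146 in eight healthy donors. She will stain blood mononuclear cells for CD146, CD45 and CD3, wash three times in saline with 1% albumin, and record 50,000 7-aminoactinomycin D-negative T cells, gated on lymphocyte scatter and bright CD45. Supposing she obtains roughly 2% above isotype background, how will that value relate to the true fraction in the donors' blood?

The measurement is a ratio of CD146-positive T cells to all T cells, so cells lost during isolation and washing do not alter it unless the loss is selective. CD3, bright CD45 and lymphocyte scatter identify the right population, 7-aminoactinomycin D excludes dead cells that bind antibody indiscriminately, and the isotype control estimates the remaining background.

Endothelial cells carry abundant CD146, so one stuck to a T cell could register as a single event positive for all three markers. Whether this matters depends on how many such pairs there could be. Healthy blood contains roughly a million T cells per millilitre, and 2% of that is about 20,000. Circulating endothelial cells number roughly a few to a few tens per millilitre. Even if there were 50, and every one survived isolation and attached to a T cell, they would mark only 0.005% of T cells, or two or three events in her whole file. Most such pairs would also be too large for the lymphocyte scatter gate. They cannot account for a meaningful part of the signal.

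Counting precision is good as well. Two per cent of 50,000 is 1,000 positive events, with a sampling standard deviation of about 31. This gives a 95% interval of roughly 1.9–2.1% for one sample from counting alone. Gate placement and background subtraction will add some uncertainty, and real differences among the eight donors will probably exceed the counting error. The result also makes biological sense, since a small subset of effector memory T cells expresses CD146 itself.

Her value should therefore be a good estimate of the true fraction: about 2% of these donors' circulating T cells bear CD146.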